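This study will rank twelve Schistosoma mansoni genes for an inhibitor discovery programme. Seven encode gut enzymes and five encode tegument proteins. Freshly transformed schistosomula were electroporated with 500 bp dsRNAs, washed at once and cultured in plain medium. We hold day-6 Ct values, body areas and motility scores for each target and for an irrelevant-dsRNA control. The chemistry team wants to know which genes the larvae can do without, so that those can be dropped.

The usual analysis would discard genes whose dsRNA left the worms healthy, but here those genes may never have been silenced. At this stage long dsRNA acts chiefly through prolonged soaking, probably by being eaten. Removing it after the pulse leaves gut transcripts reduced by 15% or less and tegument transcripts roughly halved. Our ranking could therefore favour tegument genes purely because of delivery.

We will defer ranking and repeat the treatments without electroporation, holding about 400 worms for six days in 1 ml of Basch Medium 169 containing 5% serum and 30 µg/ml dsRNA. This should lower both classes of transcript by more than 75%. Because experience varies between laboratories, we will first compare both procedures on one gene from each class, with matched controls.

Knockdown will be calculated as 1 − 2^(−ΔΔCt), using primers outside the dsRNA fragment. Poorly silenced genes will be recorded as untested. The remainder will be ranked by changes in area and motility. No gene will be dropped until protein level or activity has been checked, and a normal appearance will be interpreted only for these culture conditions.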